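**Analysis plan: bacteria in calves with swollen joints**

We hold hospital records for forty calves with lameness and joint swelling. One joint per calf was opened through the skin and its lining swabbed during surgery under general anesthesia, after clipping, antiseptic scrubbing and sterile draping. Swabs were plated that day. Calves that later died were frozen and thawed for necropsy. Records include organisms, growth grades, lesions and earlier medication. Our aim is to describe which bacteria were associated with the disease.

We recommend analyzing the cultures as recorded and reporting a simple proportion for each organism.

More would be needed had the swabs been collected through the hide after thawing. In that setting, surface bacteria can multiply, survive brief searing and enter with the blade, making skin residents look like causes of arthritis. Sampling then calls for 70% alcohol, dried off before flaming, with normal-looking joints swabbed first for comparison. Every swab in this dataset, however, was obtained from a live calf in a sterile surgical field. Later storage of the bodies cannot have altered the cultures, so it warrants no exclusions or additional control joints.

The analysis will run as follows.

1. Link each surgical culture to its calf, joint, operative findings and medication history.
2. Classify it as negative, pure or mixed, retaining the laboratory's growth grade.
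3. Count moderate or profuse pure growth of an established pathogen from an inflamed joint as a probable cause. List sparse and mixed growth separately, consulting histology where it exists, since even surgical specimens occasionally pick up contaminants.
4. For each organism, divide the number of calves yielding it by the number cultured, and give a 95% Wilson confidence interval. A calf with two organisms contributes to both proportions.
5. Repeat the calculation counting only probable causes.
6. Tabulate results separately for calves with and without earlier antibiotics, which can suppress growth.
7. Present necropsy lesions as supporting description for the calves that died.

The report will state that a negative culture does not exclude infection and that hospital patients may differ from calves treated on farms. With forty animals the intervals will be wide, so small differences between organisms will not be used to rank them.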